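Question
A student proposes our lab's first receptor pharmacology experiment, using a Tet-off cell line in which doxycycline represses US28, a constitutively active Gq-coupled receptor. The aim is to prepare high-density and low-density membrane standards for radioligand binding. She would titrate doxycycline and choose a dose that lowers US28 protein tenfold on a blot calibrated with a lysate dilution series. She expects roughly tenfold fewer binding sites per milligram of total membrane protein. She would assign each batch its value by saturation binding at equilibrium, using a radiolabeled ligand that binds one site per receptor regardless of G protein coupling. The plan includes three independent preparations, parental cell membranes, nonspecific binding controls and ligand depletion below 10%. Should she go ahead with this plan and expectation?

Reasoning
The expectation holds if the fraction of US28 able to bind ligand stays about the same at both expression levels. Constitutive activity offers one way for that to fail. Abundant receptor could outnumber the available Gq, leaving a smaller share coupled, so a ligand selective for the coupled state would undercount it. The stated ligand binds regardless of coupling, which removes that objection.

Trafficking is another possibility. US28 is known to internalize constitutively and reside largely in intracellular compartments, so surface binding on intact cells might track total protein poorly. This assay uses broken-cell membranes, however, and an ordinary total membrane preparation recovers internal membranes too. Some receptor could be misfolded or enclosed in vesicles, but that changes the ratio only if the affected fraction differs substantially between doses. Nothing stated suggests that it does.

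The doxycycline response could also be nonlinear, or uneven between cells, and receptor signaling might feed back on its own promoter. None of this undermines a dose chosen from measured protein on a calibrated blot. Once cells are homogenized, a mixture of high and low expressers still gives a valid average density for a binding standard.

Finally, the assay itself could distort the comparison through ligand depletion in the dense preparation or background in the sparse one. Depletion is held below 10%, while nonspecific binding controls and parental membranes address background. Equilibrium saturation curves separate site number from affinity, and independent preparations show reproducibility. Most importantly, each batch receives its own measured value, so a sevenfold or thirteenfold difference would still yield usable standards.

She should go ahead as proposed. Roughly tenfold fewer sites per milligram is the likely result, within the precision of a blot, and confidence that the plan will produce sound standards is high.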